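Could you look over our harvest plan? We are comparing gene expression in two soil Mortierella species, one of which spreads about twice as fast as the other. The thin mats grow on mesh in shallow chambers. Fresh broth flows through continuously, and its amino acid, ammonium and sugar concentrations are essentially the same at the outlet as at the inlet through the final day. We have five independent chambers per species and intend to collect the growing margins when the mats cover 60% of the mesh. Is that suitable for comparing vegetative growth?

Yes, harvest at the size you planned. Colony size becomes misleading in a closed dish, where a mat draws down a fixed supply of amino acids and keeps gaining mass after they are gone. Species can respond differently to that shortage, so such cultures have to be staged by what remains in the broth. Your broth is continually replaced and leaves almost as rich as it enters. There is no dwindling supply to stage against, and harvesting smaller mats for that reason would only cost you tissue.

Keep the broth batch, flow and temperature the same for both species. Start the slower one earlier so that you can collect both in the same session. At 60% coverage, cut a margin of equal width from each mat, blot it briefly and freeze it at once. Note any sporulation.

Spread both species across the extraction and library batches, and treat each chamber as one replicate. Then compare one-to-one orthologs, allowing for gene length and library size and controlling the false discovery rate.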